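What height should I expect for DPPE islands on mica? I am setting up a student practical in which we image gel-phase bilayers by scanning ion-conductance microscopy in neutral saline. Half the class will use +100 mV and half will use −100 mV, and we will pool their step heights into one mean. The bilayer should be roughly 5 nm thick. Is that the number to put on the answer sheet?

Expect the pooled mean to be nearer 9 nm. DPPE and mica differ in charge, so apparent height changes with bias, and the errors at opposite polarities do not cancel. Have students scan one edge at +100, −100 and +100 mV again, pausing 2–5 minutes after switching, to see the change reverse. For thickness, use a step between stacked bilayers, or atomic force microscopy at about 100 pN checked against molecular height. If a 1 nm error is acceptable, have everyone report only the reading with the pipette at +100 mV relative to the bath.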